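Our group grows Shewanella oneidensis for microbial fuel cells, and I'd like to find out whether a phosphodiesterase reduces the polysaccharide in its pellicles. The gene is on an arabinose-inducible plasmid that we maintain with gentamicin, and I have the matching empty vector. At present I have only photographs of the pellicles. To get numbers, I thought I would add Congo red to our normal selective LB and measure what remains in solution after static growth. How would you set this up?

The numbers in this experiment come from matrix capturing dye and carrying it into the pellet, leaving a paler liquid. Anything else that pellets dye gives the same signal, and gentamicin can do so by precipitating Congo red. That could conceal the decrease you are looking for. A sterile control with gentamicin is an unreliable correction, because the soluble dye is already diminished and cells may change the amount precipitated. The essential change is to keep gentamicin out of the assay itself.

1. Raise both strains overnight with gentamicin. Collect the cells by centrifugation and take them up in LB without antibiotic.
2. Dilute each to OD600 0.05 in LB with arabinose and 40 µg/mL Congo red, adding no gentamicin.
3. Set up the same medium without cells, plus cultures of each strain without dye. These also get no gentamicin. The undyed cultures reveal growth differences and secreted compounds that absorb at your wavelength.
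4. Incubate all tubes side by side, unshaken. Disrupt the pellicles, centrifuge for five minutes at 14,000 × g, and read the supernatants at 490 nm, zeroing on plain LB.
5. Work out percent bound as 100 × [1 − (S − B)/C]. Here S is the dyed culture, B the undyed culture, and C the sterile dye medium. Express the result per unit biomass if the strains grew differently.

Beforehand, incubate and spin sterile dye medium with and without each additive, including arabinose. Your final recipe should give no red pellet and no drop in absorbance. This matters because the gentamicin effect has been seen in liquid LB but not measured, and other antibiotics need their own tests.

At harvest, plate dispersed cultures with and without gentamicin. The selective count divided by the nonselective count estimates plasmid retention. Losing the plasmid would tend to understate your enzyme's effect. If retention is poor or unequal, incubate for less time, move the construct into the chromosome, or switch to an antibiotic that passes the sterile test.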